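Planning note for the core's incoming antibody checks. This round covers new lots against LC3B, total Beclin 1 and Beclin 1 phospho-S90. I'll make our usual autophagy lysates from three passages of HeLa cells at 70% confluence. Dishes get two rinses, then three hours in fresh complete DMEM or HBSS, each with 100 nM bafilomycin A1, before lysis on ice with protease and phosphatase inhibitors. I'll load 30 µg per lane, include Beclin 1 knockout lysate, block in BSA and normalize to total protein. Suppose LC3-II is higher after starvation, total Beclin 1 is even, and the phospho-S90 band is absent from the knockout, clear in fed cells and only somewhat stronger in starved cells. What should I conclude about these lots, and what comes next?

The LC3B and total Beclin 1 results would be what I expect from working lots. With degradation blocked in both arms, more LC3-II after starvation reflects more formation, and Beclin 1 need not change in three hours. Loading is an unlikely explanation given total protein normalization. Phosphate loss during lysis also fits poorly, since I use inhibitors and the fed band is clear.

The modest phospho-S90 response is harder to read. Our usual lysates are designed for LC3 flux, where bafilomycin simply holds LC3-II in place for measurement. For a phosphorylation readout, I need the fed cells to be at rest, and three hours of V-ATPase inhibition can lower mTORC1 activity and engage AMPK and other stress signaling. My fed lane may therefore be partly stimulated, which would make a good antibody look poorly selective. I am unsure how much this moves S90 in our HeLa cells, but I have no drug-free lane to tell me.

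An antibody that also binds unphosphorylated Beclin 1 could give the same picture. The knockout cannot separate these explanations, because it removes the protein along with the phosphate. It shows only that the band depends on Beclin 1, and three passages would faithfully reproduce either problem.

I'll pass the LC3B lot and, provided its band disappears in the knockout, the total Beclin 1 lot, while holding phospho-S90 as unresolved. I'll repeat fed and starved dishes with vehicle alongside bafilomycin, then treat one of duplicate membrane strips with lambda phosphatase and the other with buffer alone before probing. If phosphatase removes the band while total Beclin 1 persists, the lot passes, and if the starvation response also widens without bafilomycin, drug-free lysates become our standard for this antibody. If the band survives the treatment largely intact, I won't release the lot as phospho-specific.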